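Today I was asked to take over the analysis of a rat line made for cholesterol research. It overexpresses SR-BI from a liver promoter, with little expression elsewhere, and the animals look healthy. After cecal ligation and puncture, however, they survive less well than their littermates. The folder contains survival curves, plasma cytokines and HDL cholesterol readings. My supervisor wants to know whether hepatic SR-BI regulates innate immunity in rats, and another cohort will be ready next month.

Deaths from sepsis reflect both immune defense and the hormonal response to stress. In mice, the adrenals stock cholesterol from HDL, and liver SR-BI overexpression can almost empty them before any illness, probably by diverting their supply. They need not express the transgene for corticosterone to fall short. The evidence is limited to male mice, so I must test whether my rats behave similarly.

First, I will stain adrenal cryosections with Oil Red O at baseline and 24 hours after surgery, starting with about five rats per group. I will divide droplet area by cortical area and multiply by 100. Depleted sections may be almost blank, so each batch needs a counterstain and wild-type tissue. The HDL readings cannot tell me what the glands contain.

Second, I will compare corticosterone between genotypes during sepsis, with about eight rats each. A hormone level can rise and still be inadequate.

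Third, and most important, I will assign both genotypes to steroid or vehicle. Somewhere near twenty per arm is a starting point for a large rescue, while a genotype-by-treatment interaction needs more.

Fourth, I will pilot the mouse regimen with our veterinarian. It is 1.6 mg/kg 6α-methylprednisolone plus 40 µg/kg fludrocortisone acetate, given subcutaneously immediately after surgery in 20 mL/kg saline containing 3% dimethyl sulfoxide. Half doses follow daily for four more days. A glucocorticoid-only arm will show whether one drug suffices.

Finally, I will compare treated rats with vehicle rats of the same genotype. Steroids can harm controls, so matching survival in the two treated groups would not demonstrate rescue. Better transgenic survival, together with depleted lipid and low corticosterone, would support an adrenal contribution. Benefit without those deficits could be direct suppression of inflammation, and no benefit would send me toward other mechanisms. Until then, I cannot tell my supervisor that this is an immune phenotype.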